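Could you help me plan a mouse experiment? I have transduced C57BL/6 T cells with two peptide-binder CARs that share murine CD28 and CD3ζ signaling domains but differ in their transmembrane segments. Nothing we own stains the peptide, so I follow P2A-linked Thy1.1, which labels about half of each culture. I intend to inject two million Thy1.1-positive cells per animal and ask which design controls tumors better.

Dosing on Thy1.1 alone could make a missing receptor look like a weak one, since the marker can accumulate without the CAR. Before injecting, run equal protein from both cultures and untransduced cells on a reducing gel. Blot with an antibody recognizing mouse CD3ζ's cytoplasmic region. The CAR is the extra band above endogenous CD3ζ, which runs near 16 kDa. Divide its unsaturated signal by the loading control, then by the Thy1.1-positive fraction. If the values are comparable, dose as planned. If one band is faint or absent, sequence that plasmid and retest without the marker cassette.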